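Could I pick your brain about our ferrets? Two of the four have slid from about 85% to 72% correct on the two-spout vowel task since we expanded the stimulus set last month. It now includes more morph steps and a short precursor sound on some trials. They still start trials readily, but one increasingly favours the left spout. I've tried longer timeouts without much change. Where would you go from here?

My first guess is that harder trials explain much of the drop, with one ferret falling back on a side bias. I'd return the timeouts to normal and work in this order.

1. Rescore the original vowels without precursors. If those remain near 85%, the discrimination is intact. Fit psychometric curves for all four animals to separate slope, bias and lapses.

2. Split by precursor. Early responses suggest they are treating it as the target, so introduce it quietly and raise its level gradually while enforcing the hold. A boundary shift with good endpoints may be a real context effect that you're scoring as error.

3. Measure both spouts' water delivery and test the sensors, since a weak right spout could tip an uncertain animal leftward.

4. If the endpoints have slipped, restore the original set until they exceed 80% for three sessions. Repeat error trials to counter the bias, excluding repeats from analysis.

5. Add morphs and precursors back separately. Keep about 80% of trials easy, and for short experiments reward ambiguous probes regardless of choice so you aren't punishing honest reports. Over thousands of trials, a precursor effect can still shrink because compensating pays on the scored morphs. If you plan that many, consider putting the reward boundary at a running estimate of the precursor's shift relative to interleaved no-precursor trials, which excludes a shared spout bias. This is unproven in ferrets, so track the shift across sessions.

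If a week on the original set doesn't restore performance, review weights, water intake and seasonal hormonal status, and have their ears checked for mites or infection.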